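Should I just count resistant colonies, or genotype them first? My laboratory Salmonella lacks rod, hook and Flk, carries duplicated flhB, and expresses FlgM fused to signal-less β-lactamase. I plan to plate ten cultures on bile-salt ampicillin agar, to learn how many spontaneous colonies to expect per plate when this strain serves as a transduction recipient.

A survival readout pools every mechanism that permits survival, which misleads whenever the total is credited to just one. Similarly, a protein can bind DNA almost normally after losing a methyl contact, probably by recovering the energy elsewhere.

You may well have such a mixture. With common flhB mutants masked, about half the survivors can be secY (prl) mutants sending the unchanged reporter through Sec. Others can have faulty FliP, FliQ or FliR pores that let FliK switch on late export with nothing to measure.

But you want the total background, and each colony adds one to that whatever its genotype. Just count, using the medium, cell number and incubation planned for the transduction.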